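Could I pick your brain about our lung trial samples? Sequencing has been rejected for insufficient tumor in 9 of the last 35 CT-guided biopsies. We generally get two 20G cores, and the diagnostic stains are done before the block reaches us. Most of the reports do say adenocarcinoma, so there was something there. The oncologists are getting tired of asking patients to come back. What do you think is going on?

Most likely the diagnostic workup is using up the tumor before you get it. Two 20G cores are very thin, and each return to the microtome trims more away, so a block can yield a diagnosis and have almost nothing left.

To check, ask a pathologist to compare the first H&E with the last section from the nine failures.

- If tumor was plentiful and then disappeared, embed the cores separately and reserve one block for sequencing. Limit initial stains to TTF-1 and p40 where possible, and cut spare sections, including for PD-L1, in one sitting.
- If it was scant from the start, ask for four or more cores, 18G where safe, from the enhancing or PET-avid part. An aspirate drawn through the introducer after coring and sent in formalin for a cell block can also take the diagnostic stains and spare the cores, if it contains enough tumor.
- If tumor remains but is diluted by stroma or inflammation, have it marked for macrodissection. Many assays need about 20% tumor nuclei, but ask your lab for its minimum percentage and tissue area.

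I would start separate blocks and extra cores now, if the trial consent allows, and put "sequencing required, conserve tissue" on every request.

Before recalling anyone else, look for leftover unstained slides, cytology cell blocks or smears, which often sequence well. Plasma ctDNA is another fallback if the protocol accepts it, although a negative result still calls for tissue.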